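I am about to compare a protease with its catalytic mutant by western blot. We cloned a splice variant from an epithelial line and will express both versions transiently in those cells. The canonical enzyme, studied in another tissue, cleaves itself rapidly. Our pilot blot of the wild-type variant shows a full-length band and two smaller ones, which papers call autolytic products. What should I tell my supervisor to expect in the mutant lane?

The detail that matters is that your knowledge of autolysis comes from another isoform in another tissue. Check whether those papers ever tested an inactive mutant of your variant in your cells. If they did not, give your supervisor two drawings.

If self-cleavage dominates, the mutant loses the smaller bands and accumulates intact. If cellular proteases dominate, the lanes look alike, since the mutation leaves their cleavage sites available. Calpain-3 shows both behaviors. Inactivation stabilizes the muscle form, whereas its variant hMp84 in melanoma cells gives plentiful full-length protein and similar fragments with or without the mutation, though essentially only the wild type is harmful. The role of other proteases there remains an inference.

To decide, harvest vector, wild-type and mutant cultures together, keeping floating cells separate. Express fragment signal as a share of fragment plus intact signal. A share that collapses in the mutant indicates activity-dependent cleavage, a steady share suggests other enzymes, and an intermediate drop suggests both. Confirm inactivity with a substrate, and check extraction by lysing duplicates straight into denaturing buffer.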